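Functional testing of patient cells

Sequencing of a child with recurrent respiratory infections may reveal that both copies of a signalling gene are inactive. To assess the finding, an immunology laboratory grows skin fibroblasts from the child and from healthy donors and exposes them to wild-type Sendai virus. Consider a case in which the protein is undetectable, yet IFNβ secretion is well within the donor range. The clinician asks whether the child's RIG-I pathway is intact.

This result argues against complete pathway failure, but leaves a partial or branch-specific defect open. Wild-type Sendai can elicit ordinary amounts of interferon from cells that respond poorly to other RIG-I stimuli. Its interferon antagonists may be responsible, although this is unproven. The evidence concerns one mouse adaptor, and its relevance to a patient must be established by testing.

The essential step is to broaden the challenge. Expose patient and donor cells in parallel to wild-type Sendai and existing C- or V-deficient strains, keeping dose and timing constant. Include transfected in vitro-transcribed double-stranded RNA as a virus-free stimulus.

Then assess each branch separately. Measure IL-6 and IκBα transcripts for NF-κB, and dimerisation for IRF3. For IRF7, follow IFNα transcripts and protein from the first hours onward, since one late sample can mislead. Where a response is weak, restore the gene and repeat that stimulus.

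Correctable defects with several stimuli indicate a contribution, with residual interferon suggesting a parallel route. Pending this work, the clinical report should state the virus, dose and time tested, and that a RIG-I signalling defect has not been excluded.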